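When are two equal doses unequal? Virus stocks matched for infectious units can grow differently in airway cultures, probably because one carries defective particles that the count misses. A property of the preparation is then mistaken for a property of the strain. Matching one number leaves everything else in the tube unmatched.

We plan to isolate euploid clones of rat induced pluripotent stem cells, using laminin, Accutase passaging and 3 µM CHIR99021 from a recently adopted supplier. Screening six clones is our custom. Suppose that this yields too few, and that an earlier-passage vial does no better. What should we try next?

Both attempts would rely on a replacement preparation matched only on paper, and whatever its description omits will follow it into every repeat.

| Virus comparison | Clone isolation |
|---|---|
| Equal infectious dose | Equal molarity |
| Different stock history | Different supplier |
| Strain seems unfit | Line seems unstable |

We might thus discard a sound line. Virologists can try a lower dose, but diluting this inhibitor is not known to protect chromosomes.

Test its source next. Rat embryonic stem cells can become aneuploid at least twice as often after about three passages in another supplier's CHIR99021, despite similar stated purity and normal-looking growth. Whether induced cells do so needs checking.

- Obtain the former product and a karyotyped vial never exposed to the new one.
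- Grow half the cells in each product for at least three passages.
- Score about 55 G-banded metaphases per culture, blind.
- If the new product gives lower euploidy, restart cloning from unexposed cells in the former one.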